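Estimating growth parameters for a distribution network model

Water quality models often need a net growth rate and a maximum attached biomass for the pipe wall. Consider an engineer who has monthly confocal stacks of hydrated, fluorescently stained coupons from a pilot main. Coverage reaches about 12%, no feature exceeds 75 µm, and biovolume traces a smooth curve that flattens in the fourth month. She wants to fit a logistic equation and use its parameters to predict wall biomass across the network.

Before fitting anything, establish whether cell counts or ATP from the imaged coupons flatten too. Large clusters may fluoresce only in an outer layer, even when the biofilm is thin and most of the wall is bare. Biovolume then misses more material as clusters enlarge, and it can remain level through a severalfold rise in cells. A logistic fit would turn this artefact into a carrying capacity that is too low.

Existing stacks offer a first check. Display XZ and YZ planes through the largest clusters at each date and look for unlit interiors. If no material was kept for independent measurements, collect a new series as follows.

1. Using the oldest biofilm, raise dye concentration or contact time until core brightness stops increasing. Check sterile coupons for background.
2. Divide each coupon, and image one portion, again examining the vertical planes.
3. Sonicate the remainder for roughly three minutes in filtered, dechlorinated water. Pool this liquid with the scrapings and rinse.
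4. Obtain total and intact cell concentrations by flow cytometry, using SYBR Green I alone and with propidium iodide. Subtract ATP passing a 0.1 µm filter from total ATP to obtain the intracellular fraction.
5. Express each as concentration × pooled volume ÷ sampled area.
6. Express biovolume as foreground voxels × voxel volume ÷ imaged area. Where shells occur, report it as a minimum, together with the value after filling outlines in each slice.

When clusters are hollow and only biovolume flattens, fit the model to the counts, with ATP as corroboration. If counts show no slowing, the carrying capacity cannot yet be estimated.

Poor dye penetration is the likely cause, although light loss and true cavities can look similar, so validate stronger staining and filling against counts. Check the counts for incomplete dispersal, sonication damage and extracellular DNA. Do not rescale old biovolumes by a fixed factor, because cells and matrix can vary independently.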